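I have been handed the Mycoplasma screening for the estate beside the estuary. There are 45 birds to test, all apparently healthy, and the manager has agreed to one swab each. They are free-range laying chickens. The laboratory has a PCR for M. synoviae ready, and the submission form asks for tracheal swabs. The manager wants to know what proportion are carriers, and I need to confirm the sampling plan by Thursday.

Is there any reason to depart from the form? Airway swabs give a misleadingly low count when the organism mostly lives somewhere else. That happens in apparently healthy wild geese, which, like farmed geese, carry their mycoplasmas chiefly in the cloaca and reproductive tract. With one swab from such a goose I would choose the cloaca, because the throat would miss most carriers.

These birds are chickens, though, and the target is M. synoviae, which colonises their airways even when they look well. The requested site matches the organism. Switching to the cloaca would probably cost me most of my positives.

I will go ahead with tracheal sampling. Each hen gets one sterile synthetic swab, taken gently while a colleague holds her, and the labelled tubes travel chilled according to the laboratory's instructions. The PCR will have its usual positive, negative and internal controls. I will report the number positive out of the number tested as tracheal detection of M. synoviae DNA, without implying disease. I can confirm the plan today.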